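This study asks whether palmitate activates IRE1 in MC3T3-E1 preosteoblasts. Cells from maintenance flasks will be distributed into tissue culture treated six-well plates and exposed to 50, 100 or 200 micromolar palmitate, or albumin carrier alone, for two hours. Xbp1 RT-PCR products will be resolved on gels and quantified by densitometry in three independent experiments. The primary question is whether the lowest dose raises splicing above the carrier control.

**Eligible samples.** Only wells seeded at least 24 hours before exposure and still subconfluent at harvest will be analyzed. Plating time and surface will be recorded and matched. Passaging itself induces substantial Xbp1 splicing in this line, with a peak near six hours and a return to baseline by 24. The response follows attachment and spreading and persists with trypsin-free dissociation. Dosing on the day of seeding could therefore conceal the low-dose effect.

**Outcome.** Primers will flank the 26-nucleotide intron. The spliced fraction will be S/(S + U), where S and U are the spliced and unspliced band intensities. Each dose will be compared with carrier wells harvested alongside it, and control fractions will accompany all fold changes.

**Quality checks.** Cells given 2 mM DTT for six hours must show clear induction. Carrier controls should resemble a subconfluent culture left undisturbed for about 48 hours. If they show more splicing, the experiment will be repeated with longer recovery. We will not rescue such runs by background subtraction, because the two responses may not add as splicing approaches saturation.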